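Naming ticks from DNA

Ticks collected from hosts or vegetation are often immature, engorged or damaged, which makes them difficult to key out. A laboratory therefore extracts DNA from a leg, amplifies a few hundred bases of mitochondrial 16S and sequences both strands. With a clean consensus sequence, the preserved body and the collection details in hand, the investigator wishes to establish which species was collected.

A name copied from the top BLAST hit repeats any error in that record, even when the match is perfect and the record is a complete mitogenome. The 16S region of JN248424.2, for instance, matches *Ixodes acuminatus*, although the record is labelled *I. ricinus*. Relying on it would turn another tick into Europe's main Lyme vector. If the true species lacks a correctly labelled entry, nothing in the results contradicts the name. The first three steps below therefore matter most.

1. List the species plausible for the host and region, with their synonyms, and note which lack references for each marker.
2. Collect several independent sequences per species, favouring morphologically identified vouchers. Fill gaps by sequencing your own.
3. Cut references, including mitogenomes, to the exact amplicon and align them with the queries. Build a bootstrapped maximum-likelihood tree for each marker, and check that every reference clusters with independently identified members of its species.
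4. Withhold, pending verification, records that join another species or lie far from their own.
5. Calculate distance as differing sites divided by compared sites. Place cutoffs in the gap between within-species and between-species distances among verified records.
6. Compare each query with all records bearing its top hit's name. One perfect match among otherwise distant records casts doubt on that match.
7. Confirm with morphology and a second marker. COI helps because it draws on different reference records.
8. Test the finished database with known specimens that were left out of it.

Assign a species when the evidence agrees. Otherwise, give a provisional name and retain the voucher.

How often references mislead in this way is not established, so inspect the tree for your own species. An outlier may reflect misidentification, faulty assembly or a real lineage. Hybrids and species that share mitochondria require nuclear markers.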